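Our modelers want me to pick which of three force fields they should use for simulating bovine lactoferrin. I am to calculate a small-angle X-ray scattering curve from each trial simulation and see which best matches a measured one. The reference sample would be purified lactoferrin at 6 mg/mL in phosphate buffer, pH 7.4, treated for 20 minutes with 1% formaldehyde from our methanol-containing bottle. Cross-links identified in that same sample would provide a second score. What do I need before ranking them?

Above all, I need a reference that represents native lactoferrin. In solutions of purified ovotransferrin or bovine serum albumin, 1% formaldehyde causes aggregation within 10 minutes and raises apparent size. Whether lactoferrin follows suit is unsettled, but if it does, I could reward whichever force field makes the protein swell most. The second score wouldn't protect me, because most links in an altered sample can still match the known structure.

First, I'll prepare three portions at 6 mg/mL in our buffer. One stays untreated, one gets the proposed formaldehyde, and one gets only the methanol that would come with it.

Second, I'll measure each at 10 and 20 minutes. Dynamic light scattering can flag aggregates cheaply, but I need the X-ray curves to judge shape. After subtracting matching backgrounds, I'll look for extra intensity at scattering vectors below roughly 0.5 nm⁻¹, relative to untreated protein.

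Third, I'll act on the overlay. If all the curves coincide, the protocol stays for measuring overall shape. If methanol alone shifts the curve, I'll repeat with methanol-free formaldehyde. If only the cross-linked portion shifts, my first alternative is bis(sulfosuccinimidyl)suberate, known as BS³. I'll dissolve it fresh in amine-free buffer at pH 7.4, try 1 mM for 30 minutes, and quench with 20 mM Tris-HCl at pH 8. Then I'll repeat the scattering comparison and check linkage on a denaturing gel.

Should the modelers require formaldehyde links specifically, I'll try 0.1% (33 mM) for 20 minutes at most and recheck. That largely preserves ovotransferrin's scattering, at the price of severalfold fewer identified links than 1% gives.

Finally, I'll rank the force fields by their error-weighted fit to the untreated curve, and calculate the cross-link score only from a preparation whose scattering matches it.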